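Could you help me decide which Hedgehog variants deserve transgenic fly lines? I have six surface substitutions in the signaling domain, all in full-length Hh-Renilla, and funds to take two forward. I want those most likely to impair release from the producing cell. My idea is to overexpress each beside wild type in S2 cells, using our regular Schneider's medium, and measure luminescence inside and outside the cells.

The customary choice would be the two lowest medium-to-lysate ratios, but that could spend your budget on variants that are simply poorly cleaved. In regular medium, cholesterol supply restricts processing of overexpressed Hh-Renilla. The resulting precursor adds light to the lysate without appearing in the medium, which pulls the ratio down.

Here is how I would run it.

1. Give wild type and all six variants 1× cholesterol concentrate, or 4 µL of 250× stock per mL, from the start of expression until harvest. This matters most, because it increases both cleavage and secretion of the full-length fusion.
2. Calculate R, the medium activity divided by the lysate activity.
3. Blot every lysate, since precursor may remain. Calculate f = processed/(processed + precursor), using the processed band at about 56 kDa.
4. Calculate R/f, which expresses release relative to mature protein if both forms luminesce equally.
5. Include wild-type wells with carrier alone and with no additive. If carrier raises release, don't credit the whole supplement effect to cleavage.

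Make flies from the two variants that cleave well but give the lowest R/f in supplemented medium.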